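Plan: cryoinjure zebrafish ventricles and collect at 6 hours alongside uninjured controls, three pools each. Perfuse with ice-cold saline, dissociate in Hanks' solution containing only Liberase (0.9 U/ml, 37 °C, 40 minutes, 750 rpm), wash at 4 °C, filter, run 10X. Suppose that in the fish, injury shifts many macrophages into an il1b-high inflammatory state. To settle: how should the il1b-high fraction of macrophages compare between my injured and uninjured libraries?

The step that stands out is 40 minutes at 37 °C with no transcription inhibitor. That is about nine degrees above normal zebrafish housing temperature, and it leaves time for macrophages surrounded by digested tissue to transcribe fos, jun, heat-shock genes and some il1b. The cold washes will not undo this. Could the digestion be what produces the inflammatory state?

It can add to the signal, but injured and uninjured hearts get the same enzyme, heat and shaking. To erase the comparison, digestion would have to push nearly all control macrophages up to the level of the injured ones. To manufacture a difference, it would have to act mainly on injured samples. Injured tissue might respond somewhat more strongly, but here many macrophages are already il1b-high in the fish, so that would enlarge a real difference. Those cells have had up to six hours beside necrotic muscle to accumulate il1b and its accompanying inflammatory transcripts, which a much shorter stimulus is unlikely to match across the whole control population. The likely cost is a raised baseline and a somewhat altered effect size, with the direction preserved.

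The il1b-high fraction of macrophages should therefore be clearly higher in the injured libraries. Expect some il1b-positive cells in the controls, and a dissociation stress signature in both groups. The percentages will describe the cells as recovered, so they will only approximate those in the intact heart.

For the comparison, identify macrophages with markers such as mpeg1.1 and mfap4, keeping them separate from neutrophils, which also express il1b. Apply one il1b-high definition to all six libraries, calculate the fraction in each pool, and compare three pools against three. The dissociation can stay as planned.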